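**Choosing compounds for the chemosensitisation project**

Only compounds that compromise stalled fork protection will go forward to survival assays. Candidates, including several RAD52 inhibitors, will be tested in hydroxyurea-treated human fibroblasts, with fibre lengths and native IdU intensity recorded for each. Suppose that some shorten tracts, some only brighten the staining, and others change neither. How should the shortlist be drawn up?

1. Advance compounds giving mirin-sensitive shortening, since degradation is already visible.
2. Hold those that only brighten staining. In hydroxyurea-stalled, RAD52-inhibited MRC5SV40 cells, ordinary fibres miss MRE11-dependent shortening that an S1 nuclease protocol reveals. Elsewhere, this is a risk to check.
3. Retest those compounds and vehicle by direct spreading, buffer-only mock digestion and S1 digestion, to separate enzyme from handling. Shortening confined to S1 indicates hidden single-stranded DNA, whereas shortening first seen in the mock suggests handling.
4. Add 50 µM mirin to test MRE11 dependence, and shortlist compounds whose S1-specific shortening it reverses.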